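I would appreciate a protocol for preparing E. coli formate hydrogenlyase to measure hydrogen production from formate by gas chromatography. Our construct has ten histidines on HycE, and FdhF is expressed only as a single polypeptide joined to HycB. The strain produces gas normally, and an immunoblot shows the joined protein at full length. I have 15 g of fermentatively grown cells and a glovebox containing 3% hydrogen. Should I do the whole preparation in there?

The standard approach is to purify anaerobically, and its known flaw is that under hydrogen the native complex sheds nearly all its FdhF while keeping high hydrogenase activity. People studying that subunit's contacts therefore purify in air. Your FdhF is covalently joined to HycB, so it cannot wash away as a separate subunit, and the glovebox is the right place to work. Air would damage the [NiFe] site that your measurement needs.

1. Deoxygenate all buffers and resin, and use sealed tubes for any spins outside the box.
2. Lyse the cells anaerobically by sonication or pressure in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT.
3. Remove debris at 4,000g for 15 minutes, and collect membranes at 100,000g for one hour.
4. Solubilize them for one hour in 0.5% LMNG. Keep 0.005% LMNG in every buffer afterwards.
5. Bind the extract to nickel resin and wash, using 50 mM imidazole for both. Elute with a gradient, expecting the protein at around 70–300 mM.
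6. Run gel filtration in imidazole-free buffer. If two main species appear, keep the first, because the second lacks the membrane subunits HycC and HycD.
7. Check the pool on a gel as you normally would. The fusion should run at about 100 kDa alongside the other Hyc subunits.
8. Seal the enzyme in assay vials and flush them with oxygen-free nitrogen, so that glovebox hydrogen does not count as product. Inject anaerobic formate and sample the headspace at intervals.
9. Calibrate with hydrogen standards, subtract a blank without formate, and divide the initial rate by the amount of enzyme.

Report the result as the activity of the fusion construct, since a tether may alter the rate.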